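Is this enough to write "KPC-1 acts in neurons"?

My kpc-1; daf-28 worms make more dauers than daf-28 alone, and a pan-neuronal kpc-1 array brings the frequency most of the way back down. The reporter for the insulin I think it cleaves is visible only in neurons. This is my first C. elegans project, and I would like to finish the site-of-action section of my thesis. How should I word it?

For now, write "neuronal expression is sufficient for substantial rescue." KPC-1 is also made in the intestine, and in this kind of dauer assay an intestinal transgene can do just as well or better. A convertase may not have to come from the cell making its substrate. Secretion is a possible explanation, although overexpression or other substrates could contribute.

To write "required in neurons," delete the endogenous gene only in neurons, keeping the daf-28 background, and see whether dauers increase. Do the same for intestine and for both tissues, since either source might cover for the other. This is where I would spend your remaining time.

Also add intestinal and muscle rescue lines, preferably single-copy, and compare each with siblings lacking the transgene. Don't count on muscle being negative, because it is there to test whether a foreign source works.

Distant rescue has little evidence behind it, and nobody knows why labs get different answers. With other phenotypes, a convertase can rescue completely from one neuron class and fail from another, so let your own panel tell you which applies.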